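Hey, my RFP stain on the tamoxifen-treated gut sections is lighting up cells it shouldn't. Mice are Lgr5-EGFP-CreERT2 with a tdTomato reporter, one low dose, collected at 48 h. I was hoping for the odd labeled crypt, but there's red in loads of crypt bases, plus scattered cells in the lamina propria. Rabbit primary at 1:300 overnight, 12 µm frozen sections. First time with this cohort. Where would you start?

I'd start by looking at native tdTomato in a section with only DAPI, because you probably have two separate things: real recombination or antibody cross-reaction in the crypts, and background in the lamina propria. tdTomato usually survives PFA fixation and freezing well enough to see without antibody.

Crypt bases are where Lgr5 cells live, and sensitive reporters such as Ai9 or Ai14 can label many of them after a low dose. Those cells also make EGFP, which some rabbit anti-RFPs bind, though many don't. If the red appears only with antibody, stain an Lgr5-EGFP-CreERT2 mouse lacking tdTomato, with and without the primary (Cre-negative mice have no EGFP, so can't test this). If the primary turns its green cells red, change antibody.

If the crypts have native tdTomato, the recombination is real. The driver is mosaic, so check that the red crypts are largely the GFP-positive ones. Then look at an uninjected mouse of the same genotype, since some recombination occurs without tamoxifen. Fully red ribbons running to the villus tips are too old for a 48 h chase and suggest leak or earlier exposure, so house treated and untreated mice separately. If the control is clean, try doses roughly three and ten times lower. If leak dominates, use younger mice or a less sensitive reporter such as Confetti.

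The lamina propria cells are most likely autofluorescent macrophages or eosinophils, followed by immune cells binding your antibodies. Run unstained, secondary-only and fully stained Cre-negative sections together, at identical imaging settings. Cells that glow in several channels without staining are autofluorescent, and a far-red secondary or a quencher such as TrueBlack should help. If they appear with secondary alone, use a highly cross-adsorbed one that has minimal reactivity to mouse, and block for an hour in 5 to 10% serum from its host. If they appear only with primary, including in Cre-negative tissue, titrate to 1:1000 and 1:2000. Should you be using tyramide, also quench endogenous peroxidase.

If those cells instead have native, red-only fluorescence that is absent from Cre-negative mice, treat it as real recombination, recheck the genotypes and identify them with CD45 and EpCAM.

For counting clones, I'd drop the RFP antibody altogether if the native signal is good, and score labeled crypts as a fraction of GFP-positive crypts.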